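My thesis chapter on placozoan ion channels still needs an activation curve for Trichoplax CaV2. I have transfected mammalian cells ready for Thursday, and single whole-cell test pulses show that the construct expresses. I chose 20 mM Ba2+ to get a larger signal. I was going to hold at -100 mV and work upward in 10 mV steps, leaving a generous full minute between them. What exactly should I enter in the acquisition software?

Enter a 50 ms segment at -200 mV immediately before the test step, and make sure that it runs in every sweep. Without it, this channel's Ba2+ current declines with each successive pulse, and your full minute of rest will not protect you. Because you are working upward, the most positive voltages would be measured after the greatest loss. The curve could look convincing while placing half-activation too far negative.

The complete waveform has four segments.

| Segment | Voltage | Duration |
|---|---|---|
| Baseline | -100 mV | Brief |
| Prepulse | -200 mV | 50 ms |
| Test | -50 to +80 mV across sweeps | 200 ms initially |
| Rest | -100 mV | 30 s initially |

Leave no gap between the prepulse and the test, and extend the test if the current is still growing when it ends. Trim the rest only after showing that identical steps keep giving identical responses, because this channel is also slow to recover from ordinary inactivation.

Spend Thursday's first cells on a control. Deliver a run of steps to +10 mV with the prepulse and another without it, then graph the peaks in order. The run with the prepulse should be flat. This is worth seeing on your own rig, since no one has established why the hyperpolarization works or whether these values are the best ones. Inspect the leak throughout, because such a negative command can weaken a seal.

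Run that control in Ca2+ too, where the prepulse should make no difference. If currents fall in both solutions, or keep falling with the prepulse in place, look for another problem, such as ordinary rundown. When taking a cell from Ca2+ into Ba2+, pick one with about 100 pA in Ca2+ to limit voltage error, and keep the prepulse the same for any curves you compare.

Finally, divide each peak by its driving force, normalize the conductances, and fit a Boltzmann function. In your bath, half-activation should lie near -10 mV, with the largest current near 0 mV.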